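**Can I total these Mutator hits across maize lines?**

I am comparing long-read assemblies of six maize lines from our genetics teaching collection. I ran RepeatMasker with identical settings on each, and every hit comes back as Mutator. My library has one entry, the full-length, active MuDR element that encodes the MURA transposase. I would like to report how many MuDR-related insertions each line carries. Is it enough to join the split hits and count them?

**Best answer**

Yes, that is enough here.

Superfamily counts go wrong when a library sequence carries a name that its protein does not support. RepeatMasker passes that name to every match, so one mistaken entry can put thousands of insertions in the wrong row. This is a particular worry for vertebrate entries called Mutator. With those, you would translate the consensus and look for a Mutator-type DDE catalytic domain before counting anything.

Your only query, however, is active MuDR. Its transposase is established, and it is the founding autonomous member of the superfamily. It would be one of the references in such a check, so testing it would tell you nothing new.

Go ahead and join fragments belonging to the same insertion, apply the same length and score cutoffs to all six assemblies, and count the resulting loci. State those cutoffs in your methods. Keep the heading "MuDR-related insertions", because the total will include defective copies, and a single query will not recover every distant Mutator-like family in maize.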